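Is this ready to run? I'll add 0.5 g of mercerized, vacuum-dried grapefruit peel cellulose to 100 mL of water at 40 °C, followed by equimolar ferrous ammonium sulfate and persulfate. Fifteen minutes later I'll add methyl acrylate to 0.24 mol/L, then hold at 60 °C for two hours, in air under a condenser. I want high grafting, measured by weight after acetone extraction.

People will tell you to exclude oxygen, but with this initiator under a condenser, nitrogen doesn't improve the yield.

I'd look instead at how soon you expect a solution to work inside a dense material. Shielded targets look inert however much reagent is outside. Antibodies against hepatitis E virus, for example, seem inactive when a membrane covers the shell they recognize. Your obstacle is probably pores that collapsed during drying, keeping radicals and monomer from the grafting sites. Expect a few percent grafting, which you could easily blame on air or on iron scavenging radicals.

Reswell the fiber first. Stir it slowly in the 100 mL of water for 24 hours at room temperature, then warm it in that water and continue as written, equimolar iron included. With citrus cellulose, this can take grafting above 80%. Shorter soaks are untested, so allow the whole day.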